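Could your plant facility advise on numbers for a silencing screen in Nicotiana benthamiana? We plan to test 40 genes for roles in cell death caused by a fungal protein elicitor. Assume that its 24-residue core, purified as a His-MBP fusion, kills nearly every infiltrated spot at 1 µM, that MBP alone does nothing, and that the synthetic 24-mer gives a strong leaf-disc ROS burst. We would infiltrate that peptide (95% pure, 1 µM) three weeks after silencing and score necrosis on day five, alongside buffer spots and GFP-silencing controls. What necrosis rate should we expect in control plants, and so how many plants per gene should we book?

The near-complete killing belongs to the His-MBP fusion, while the screen would use a free synthetic peptide. They share 24 residues and a nominal concentration, but does that make them equivalent over five days in a leaf?

MBP alone does nothing, which argues against the carrier being toxic. It does not exclude the carrier helping the core by protecting it from apoplastic proteases, keeping it soluble or favouring an active conformation. The free peptide could disappear much sooner or fold differently.

Does the ROS burst close that gap? It shows that the peptide is perceived, and together with 95% purity it makes a failed synthesis unlikely. But ROS appears within minutes in discs bathed in solution, whereas death may need sustained or additional signalling. The familiar peptide flg22 gives a strong burst in this species and ordinarily causes no necrosis. Your control rate could therefore be anywhere from nearly complete to zero.

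Buffer spots will account for wounding, and GFP controls for effects of the silencing virus. They would expose an inactive peptide too, but only after all 40 genes had been silenced and a month of growth space used. More plants cannot rescue a screen whose controls do not die.

No necrosis rate can yet be assigned to the peptide, so hold the full booking for one small comparison. Infiltrate peptide and fusion at 1 µM, with buffer and MBP spots, into matched leaves of about six plants of screening age, preferably GFP-silenced ones if available, and score on day five.

If the peptide kills around 90% of spots, use it. If it kills weakly while the fusion works, run the screen with the fusion and use MBP as the negative control. With either reagent near 90%, ten plants per gene is a reasonable size for flagging a fall to about 30%, treating the plant as the replicate because its spots share one silencing event. At that point, book 400 plants plus about 40 GFP controls spread across batches.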